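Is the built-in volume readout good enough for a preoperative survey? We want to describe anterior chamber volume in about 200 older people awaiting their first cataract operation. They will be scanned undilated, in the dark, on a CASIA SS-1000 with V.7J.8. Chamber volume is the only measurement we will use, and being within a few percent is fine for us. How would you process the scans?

Export the automatic chamber volumes, after the usual check for blinks, movement and poor centring. Slice-by-slice editing becomes necessary on this system when you need iris volume, because the software cuts off the root and pupil margin and averages 7-10% below expert tracing. You need only chamber volume, which averages about 1% above expert tracing, and you can accept errors of a few percent. Retracing 128 slices per eye would add nothing that your survey requires. Record the software version and go ahead with the unedited readings.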